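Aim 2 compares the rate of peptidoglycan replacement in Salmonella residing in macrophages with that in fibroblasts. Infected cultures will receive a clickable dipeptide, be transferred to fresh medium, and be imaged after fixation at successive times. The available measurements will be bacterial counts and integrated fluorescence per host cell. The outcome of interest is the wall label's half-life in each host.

Retained probe may sustain labeling despite washing or competitor, disguising turnover as growth dilution. We will therefore calculate ln(2)/k by fitting A·exp(−kt) + C to background-subtracted totals under reversible synthesis arrest, and report it as such. The blocker must demonstrably prevent labeling in both hosts, since MreB inhibitors may spare septal synthesis. Signal returning after drug removal, without added probe, will indicate a reservoir. Evidence for this masking comes from Chlamydia, so we will run vehicle chases too and accept them wherever they match the blocked curves.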